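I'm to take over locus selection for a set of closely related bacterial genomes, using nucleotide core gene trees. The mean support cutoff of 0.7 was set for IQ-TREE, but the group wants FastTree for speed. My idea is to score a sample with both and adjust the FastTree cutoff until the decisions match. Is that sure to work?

FastTree can give much higher mean supports than IQ-TREE, as it does in Stenotrophomonas and its relatives, so leaving 0.7 unchanged risks passing nearly all my loci. But no, adjusting it isn't sure to work. It's an unproven fix, and moving a threshold cannot repair different rankings.

I'll score 30–50 loci both ways on a 0–1 scale. If decisions already agree, 0.7 stays. If only rankings agree, I'll adjust the cutoff and verify it on other loci. If rankings differ substantially or verification fails, I'll use IQ-TREE with `-fast` and check the fraction retained.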